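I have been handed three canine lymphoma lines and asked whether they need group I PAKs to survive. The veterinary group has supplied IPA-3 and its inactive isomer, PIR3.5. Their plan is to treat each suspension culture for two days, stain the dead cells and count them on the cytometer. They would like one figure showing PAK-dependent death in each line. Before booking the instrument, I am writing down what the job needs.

I should test PIR3.5 for toxicity in each of the three lines before calling it a control. Being inactive against PAK does not give it the same side effects as IPA-3. In human HL-60 cells it can kill the great majority at a dose where IPA-3 kills roughly a third, although many other leukemic lines tolerate it. The cause is unknown and the evidence is narrow, so I cannot predict what dog cells will do.

My first plate will therefore hold vehicle and both compounds at 5, 10 and 20 μM, at the final seeding density, for the full 48 hours. Wherever the isomer resembles vehicle, I have an argument against shared redox toxicity, though no proof of specificity. Wherever it kills substantially, I will report that and drop the comparison. I must not subtract it or call IPA-3 off-target, since the two could kill by different routes. That line will need an unrelated PAK inhibitor and genetic depletion.

I also need to know how much drug gets in. Lines accumulate different amounts, and sparse cultures can take up more per cell, so density stays fixed. At one hour I will read IPA-3's own fluorescence in unstained cells, exciting at 405 nm and collecting at 450 nm. Relative concentration is (treated mean − untreated mean) / cell diameter³. Using propidium iodide for viability leaves that channel free.

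At two hours, before dying cells lose total PAK, I will blot phospho-PAK2 Ser141, phospho-cofilin Ser3 and both total proteins, having checked that the antibodies recognize the canine equivalents. Phospho-stathmin Ser16 is unlikely to help. Dephosphorylation and death should occur over similar doses, but that is only indirect support.

Finally, I will judge any knockdown by residual phospho-PAK, which can stay high after most of the protein has gone. My figure will say "PAK-dependent" only where an independent perturbation lowers activity comparably and reproduces the death.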